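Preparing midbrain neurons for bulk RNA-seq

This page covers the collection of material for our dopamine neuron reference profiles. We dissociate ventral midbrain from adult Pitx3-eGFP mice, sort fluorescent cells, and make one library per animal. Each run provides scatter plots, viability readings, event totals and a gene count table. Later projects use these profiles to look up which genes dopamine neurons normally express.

1. Count GFP, TH and Slc6a3 (Dat) overlap in age-matched sections, midline included. Around one green cell in ten is Dat-low, and roughly half of those are non-dopaminergic.
2. Require a Dat-Cre-driven red reporter alongside GFP when sorting. Otherwise, Dat-low neurons can exceed half the harvest, and viability gates will pass them.
3. Stain a sorted aliquot and compare its composition with your sections, because the recovery bias is poorly characterised and pooled RNA hides it.
4. Record that Th-positive, Dat-low subtypes were excluded, so users know what the reference covers.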